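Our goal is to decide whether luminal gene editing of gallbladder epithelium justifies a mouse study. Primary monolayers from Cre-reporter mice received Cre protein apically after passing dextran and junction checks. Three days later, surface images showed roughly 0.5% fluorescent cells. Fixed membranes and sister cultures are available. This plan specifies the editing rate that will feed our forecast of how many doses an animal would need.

A forecast built on 0.5% could badly understate the doses needed, because surface counts favor unpolarized cells lying atop an intact barrier. We will instead assign each fluorescent cell, using orthogonal confocal views, to the junction-linked sheet or the space above it. The forecast will use the positive fraction of sheet cells, with overlying cells reported separately.

Edited cells may also have been expelled. Sister cultures will supply unexposed comparisons, earlier samples and apical washes, so that poor retention is not mistaken for an artifact and the route abandoned prematurely.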